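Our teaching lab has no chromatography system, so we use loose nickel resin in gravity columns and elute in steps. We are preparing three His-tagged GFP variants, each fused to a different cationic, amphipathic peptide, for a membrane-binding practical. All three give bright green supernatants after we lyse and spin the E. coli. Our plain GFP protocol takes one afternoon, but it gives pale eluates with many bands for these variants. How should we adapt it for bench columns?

Your missing GFP may be in the waste tubes. Fusions like these often bind nickel poorly even when soluble, possibly through tag masking or aggregation, and that can happen under gravity just as with a pump. Removing DNA and working faster may leave the loss untouched. The main change to try is a long sarkosyl incubation before the spin.

1. Break the cells in 40 mM Tris pH 8.0, 500 mM NaCl and EDTA-free protease inhibitors. Reserve part of each lysate for your usual procedure.
2. For every 9 mL of remaining crude lysate, add 1 mL of 2% sarkosyl in the same buffer, giving 0.2%.
3. Rock gently for 15–18 hours at room temperature. Do not assume that an hour on ice will substitute.
4. Spin at 15,000 × g for 45 minutes at 4°C, then pass the supernatant through 0.45 µm and 0.22 µm filters.
5. Apply it to the resin and wash with the Tris and salt buffer, saving everything that drips through.
6. Elute with increasing imidazole up to 500 mM in that buffer, including 0.2% sarkosyl. The established procedure uses a linear gradient, so check each of your steps on a gel.
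7. Dialyze thoroughly into detergent-free buffer, such as 166 mM sodium bicarbonate pH 8.0. Leftover detergent could disturb your membranes.

Blot the treated and untreated flow-throughs and washes. For equal lysate inputs, compare total eluted protein multiplied by fractional purity. Expect better capture and a cleaner, still fluorescent product, but confirm this for each variant because the evidence spans few proteins. After dialysis, compare fluorescence per mole and check aggregation by dynamic light scattering, borrowing an instrument if necessary. If clipped bands appear, test a shorter or colder incubation. Avoid swapping in polysorbate 80, as detergents do not work equally well.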